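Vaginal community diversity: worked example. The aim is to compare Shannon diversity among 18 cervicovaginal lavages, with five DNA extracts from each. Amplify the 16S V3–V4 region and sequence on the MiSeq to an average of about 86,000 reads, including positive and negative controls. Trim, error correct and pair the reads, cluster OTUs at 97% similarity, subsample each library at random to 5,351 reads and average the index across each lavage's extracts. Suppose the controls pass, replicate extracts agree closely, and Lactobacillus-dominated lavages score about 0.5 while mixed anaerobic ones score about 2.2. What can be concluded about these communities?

Keeping 5,351 of about 86,000 reads discards roughly 94% of the data, so I want to know whether the remainder represents these communities. Rarefaction and Shannon comparisons came into ecology through counts of animals and plants, and they rely on the sample capturing the taxa that hold most of the abundance. That can fail in soil, with its thousands of rare taxa. Vaginal communities usually concentrate their abundance in one to a few dozen, which suits the method well.

At this depth, a taxon at 0.1% yields about five reads and is detected more than 99% of the time. Rarer ones may be missed, but they contribute little to the index. Even with 100 OTUs, I estimate a downward bias of roughly 0.01, against a gap of 1.7. Subsampling would matter for a census of rare organisms, but it cannot explain this contrast.

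I also wonder about 97% clustering merging related lactobacilli. Merging two equally abundant species hides at most 0.69 units, and usually one species dominates, so that would not close the gap either. It simply makes this an OTU-level result.

With passing controls and closely agreeing extracts, I conclude that the mixed anaerobic communities really are much more diverse than the Lactobacillus-dominated ones. Assuming natural logarithms, scores of 2.2 and 0.5 correspond to about 9 and 1.6 equally abundant OTUs, a roughly five- to sixfold difference in effective diversity among these lavages.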